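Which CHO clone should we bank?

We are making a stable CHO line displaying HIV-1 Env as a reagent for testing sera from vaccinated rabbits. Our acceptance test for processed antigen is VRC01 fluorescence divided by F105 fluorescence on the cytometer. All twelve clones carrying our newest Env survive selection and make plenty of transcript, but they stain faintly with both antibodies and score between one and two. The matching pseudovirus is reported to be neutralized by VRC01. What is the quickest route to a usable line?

Most people would sort for brighter cells or add furin, but you may already have a good line. A shielded CD4 binding site can keep both of your stains faint on abundant, properly processed Env. Sensitivity to neutralization does not guarantee bright staining.

First, find out how much Env is there using 2G12 and PGT121, which bind elsewhere and care little about cleavage. Try both, as either epitope can be absent.

Next, titrate PGT151, which favors cleaved trimers, and the non-neutralizing antibodies F105, b6 and 39F. Score each separately as (clone − parental CHO with that antibody) / (clone − parental CHO with the expression marker). Define high and low using cleaved and uncleaved controls, ideally in CHO cells, with the same marker.

Keep clones with high PGT151 and low non-neutralizing scores. High non-neutralizing scores indicate uncleaved or open Env, while low scores for both leave the question undecided. Before banking, confirm that surface Env blots mainly as gp120 with little gp160. This behavior is documented in very few Envs, so that check matters.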